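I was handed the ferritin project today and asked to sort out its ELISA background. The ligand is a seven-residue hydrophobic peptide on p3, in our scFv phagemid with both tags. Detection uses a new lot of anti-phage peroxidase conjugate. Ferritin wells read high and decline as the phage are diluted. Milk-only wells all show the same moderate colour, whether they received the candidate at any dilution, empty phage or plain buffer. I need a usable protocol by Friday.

With a peptide like this, I would consider whether it sticks in combination with the long tagged linker. That applies when candidate phage bind blocked wells while control phage stay clean, and it calls for retesting on three alanines. But my buffer wells are just as coloured, and they never saw a virion. Adding candidate phage adds nothing to that floor. The fusion cannot be causing it, so I will keep the construct and troubleshoot detection as usual.

First I will put substrate into blocked wells with and without prior conjugate incubation, using no phage. Colour without conjugate would send me to fresh substrate and buffers. If the colour needs conjugate, I will titrate the new lot, compare the old one if any remains, wash more thoroughly and try another blocker.

I will choose conditions that give a low blank while preserving the ferritin signal. Then I will repeat the phage dilutions at matched virion concentrations, with empty phage and buffer controls on both ferritin and blocker-only wells.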